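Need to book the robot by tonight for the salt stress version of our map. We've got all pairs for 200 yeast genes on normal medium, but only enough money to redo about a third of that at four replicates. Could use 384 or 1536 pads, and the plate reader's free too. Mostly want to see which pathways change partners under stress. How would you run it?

Book it for 1536 format, and screen about 32 chosen queries against all 200 genes at four replicates. That is 6,400 crosses, about a third of your 19,900 unique pairs. Each query keeps a complete profile, which lets you see a change of partners far better than a scattered third would. At this coverage it can also improve imputation, probably because finding similar genes takes shared partners, and any two genes share about 32 instead of 21.

Pick one or two healthy, interaction-rich representatives per pathway from your existing clusters. Reserve about six places for salt response genes, such as those in the HOG, calcineurin and ion transport pathways, if they are in your set.

The imputation advantage may not hold for every map or for handpicked queries. If you plan to impute, mask your normal map repeatedly after booking to compare your panel, random panels and scattered pairs. Also measure about 200 random pairs outside the panel, solely to check the salt predictions.

Pin the final double mutants onto salt and normal medium from the same source plates on the same day, because comparing with the old map would confuse stress with batch effects. This adds only a final pinning, but if money is tight, drop queries to pay for it. Four replicates of 200 genes occupy 800 positions, leaving room for a border and scattered neutral controls. You'll need 64 final plates, plus about eight for wild-type control queries and those for the selection steps and any validation pairs. Allow two to three weeks if you must cross again, or about one if you kept the doubles.

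Use the plate reader beforehand to test wild type and the single mutants at roughly 0.4, 0.7 and 1 M NaCl, then confirm on agar. Aim for a 20 to 30% reduction in wild-type growth with your queries still measurable, which may mean a lower dose for HOG mutants. Photograph at 24, 48 and 72 hours so you can compare similar colony sizes. Score interactions within each condition, subtract normal from salt, and average the differences by pathway pair.

I'd use 384 only if your robot pins 1536 unreliably, since it takes three to four times the plates. If you already know which pathways matter, all pairs among about 115 genes gives a similar pair count and finer detail, but misses partners outside that set.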